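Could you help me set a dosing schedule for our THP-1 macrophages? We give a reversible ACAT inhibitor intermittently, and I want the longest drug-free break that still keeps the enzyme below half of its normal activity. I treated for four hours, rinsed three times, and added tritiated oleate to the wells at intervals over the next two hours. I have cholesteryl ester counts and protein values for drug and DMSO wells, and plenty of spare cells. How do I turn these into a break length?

You will need one more time course, because these counts are likely to give too short a break. While ACAT is blocked, cholesterol collects around it. As the drug leaves, the freed enzyme works on that surplus, so labeling crosses 50% early and can climb well past DMSO. Dividing by protein or total cholesterol cannot correct a local buildup.

The essential change is to dissolve the membranes and give every sample the same excess of cholesterol.

1. Repeat your treatment in six-well plates, in triplicate, rinsing drug and DMSO wells identically. Harvest before rinsing and at 15, 30, 60, 90 and 120 minutes.
2. Lyse each well in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors. Save some for a protein assay.
3. Vortex 10 µL lysate with 100 µL mixed micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate), and chill on ice for five minutes.
4. Add about 10 nmol albumin-complexed radiolabeled oleoyl-CoA. Shake for exactly ten minutes at 37°C.
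5. Extract with 2:1 chloroform:methanol plus 50 µg cholesteryl oleate carrier. Run TLC in petroleum ether:diethyl ether:acetic acid (90:10:1), and count the cholesteryl ester band.
6. Calculate (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed), then express it as a percentage of time-matched DMSO.

Verify linearity with time and protein. Also confirm that unrinsed cells yield dose-dependent inhibition in this assay. Inhibition by K-604 survives the detergent and dilution, but your compound's might weaken. If activity overshoots here, examine cholesterol saturation and ACAT abundance.

Set your break somewhat shorter than the time at which this new curve crosses 50%, adding harvests near the crossing if necessary.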